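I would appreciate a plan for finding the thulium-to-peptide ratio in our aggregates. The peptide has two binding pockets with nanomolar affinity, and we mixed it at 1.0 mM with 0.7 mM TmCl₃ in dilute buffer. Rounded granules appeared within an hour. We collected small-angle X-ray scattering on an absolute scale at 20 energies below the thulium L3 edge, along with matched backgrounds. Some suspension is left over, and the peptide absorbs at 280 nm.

Use the ordinary homogeneous peptide–metal sphere, and read its ratio as bound thulium. That model overcounts when excess lanthanide salt collects in aggregates and is credited to the peptide, in which case a separate salt phase is needed. You have 0.7 mM metal for 2.0 mM of tight pockets, so essentially all the thulium is bound. A salt phase would only add poorly determined parameters.

1. Subtract the background at each energy, keeping the absolute scale.

2. Using thulium's f′ and f″, solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R at each q. Verify that I_R ≥ I_C²/I_S, and revisit the subtraction and calibration if this fails.

3. Represent the granules as spheres with lognormal radii. They contain peptide·Tmₓ at mass density d and volume fraction φ, with water making up the rest.

4. Compute the number density n = φdN_A/M, where M is the formula mass, and convert it to Å⁻³. With Z electrons per complex, the contrast is Δρ = nZ − φ(0.334 e/Å³). The thulium density is simply xn.

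5. Fit I_S = Δρ²P, I_C = Δρ(xn)P and I_R = (xn)²P together. Here P = rₑ²N⟨V²F²⟩ combines the classical electron radius, particle concentration, sphere volume and normalized sphere amplitude. Adjust x, d, φ, N, the mean radius and the distribution width within physical limits.

6. Scan chi-squared along x while refitting everything else. Quote x with an interval that reflects your allowed density range.

7. Confirm that x times the aggregated peptide concentration is no more than 0.7 mM. If all the peptide aggregated, x cannot exceed 0.7, although it can be higher if metal-loaded peptide aggregates preferentially.

8. For an independent value, spin down the leftover suspension, wash and redisperse the pellet, and measure thulium by ICP-OES and peptide at 280 nm. Favor this value if the fitted interval is wide.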